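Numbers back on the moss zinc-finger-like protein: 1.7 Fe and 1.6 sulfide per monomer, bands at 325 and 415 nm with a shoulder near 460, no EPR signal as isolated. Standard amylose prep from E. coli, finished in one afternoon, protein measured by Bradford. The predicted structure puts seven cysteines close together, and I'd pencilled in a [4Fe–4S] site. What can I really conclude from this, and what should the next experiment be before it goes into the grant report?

You can conclude that the protein, as isolated from E. coli, contains an iron-sulfur cluster, most likely an oxidized [2Fe–2S]. The bands and 460 nm shoulder favor that, whereas [4Fe–4S] usually gives one broad band near 400 nm. The native cluster remains open, because [4Fe–4S] can decay to [2Fe–2S] within an afternoon in air. Air can also shift a cluster to different cysteines with little change in iron content.

The other data don't decide it. Both clusters are EPR silent in the 2+ state, seven cysteines could accommodate either, and your stoichiometry depends on both occupancy and Bradford bias.

Air alters some proteins and not others, so next repeat the purification anaerobically from lysis onward, with identical buffers. Record the spectrum in a sealed cuvette, then follow an aliquot in air. If the two preps' spectra differ, default to anaerobic purification. Measure iron, sulfide and zinc, calibrating protein by amino acid analysis. A broad 400 nm band converting to your present spectrum, with starting iron approaching four per monomer, would strongly support [4Fe–4S].

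Also freeze a dithionite-reduced sample for EPR near 10 and 70 K, since [2Fe–2S] signals usually survive warming while [4Fe–4S] signals vanish. If loading stays low, reconstitute anaerobically, and use Mössbauer if the assignment remains ambiguous. If only the aerobic prep stays soluble, check the cluster type by whole-cell Mössbauer of induced and uninduced ⁵⁷Fe-labeled cultures.

For the report, I'd write: "The recombinant protein binds an iron-sulfur cluster with properties consistent with [2Fe–2S] as isolated aerobically. The native cofactor remains to be established." That also allows for zinc being the metal in moss.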